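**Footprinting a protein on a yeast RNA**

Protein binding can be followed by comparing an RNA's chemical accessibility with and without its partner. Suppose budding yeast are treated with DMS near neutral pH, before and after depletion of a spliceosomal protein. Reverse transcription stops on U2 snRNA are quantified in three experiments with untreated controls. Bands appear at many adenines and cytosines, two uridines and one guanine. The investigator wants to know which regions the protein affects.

A quick analysis would either discard the uridine bands or call them a distorted helix, overlooking that they may be pseudouridines. This modified base looks like U in sequence but appears more reactive toward DMS. The association rests on limited, conflicting evidence and needs verifying in each RNA.

Report all reproducible U and G stops above background, omitting them only from folding restraints. Consult known modification sites. Then expose about 30 micrograms of unprobed total RNA to the carbodiimide CMCT, at 0.17 M in denaturing urea-bicine-EDTA near pH 9, for 10 minutes at 37 °C. Precipitate it and reverse ordinary G and U adducts for four hours at 37 °C in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4. A remaining stop that requires CMCT identifies a probable pseudouridine. A DMS-reactive uridine lacking one may owe its reactivity to its surroundings.

Include U and G in the footprint too, since binding can silence a strong G. The conventional cutoff is a 1.5-fold change averaged over at least three experiments, which does not prove direct contact.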